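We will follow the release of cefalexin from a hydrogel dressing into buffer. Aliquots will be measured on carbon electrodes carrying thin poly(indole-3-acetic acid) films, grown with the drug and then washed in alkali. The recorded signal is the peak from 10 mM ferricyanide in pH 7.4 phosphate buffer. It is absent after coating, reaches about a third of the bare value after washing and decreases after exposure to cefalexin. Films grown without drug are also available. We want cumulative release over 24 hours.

A quick plot of raw current losses would distort the release curve, because electrodes differ in baseline and the response is roughly logarithmic in concentration. Routine normalization and calibration will deal with both.

A more serious failure occurs when an extracted film stops hindering its probe, as can happen with ferrocenedimethanol or hexaammineruthenium, and rebinding passes undetected. Our washed films hold ferricyanide to about a third of its bare current. The barrier remains, and the assay will proceed unchanged.

1. Every measurement will use a new film, extracted for 30 minutes in stirred 0.1 M NaOH. We will log its bare, coated and extracted peaks, taking the last as I₀.
2. Differential pulse scans will run from +0.55 to −0.30 V against Ag/AgCl at 20 mV/s, with pulses of 100 mV lasting 50 ms.
3. Each film will receive a fixed-volume water rinse, about 30 minutes in stirred sample without probe, and an identical second rinse. Its next peak, I, will give S = (I₀ − I)/I₀.
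4. Standards spanning 10–1000 nM will define a line of S against log concentration. Non-imprinted films will be calibrated alongside them to show how much of the response is nonspecific.
5. Aliquots will be diluted into range, read from that line and corrected for dilution. Buffer exposed to a drug-free dressing will serve as the blank and will also be spiked to check recovery, since leached polymer could lower the current.
6. Each withdrawn aliquot will be replaced with fresh buffer. Cumulative release will equal the current concentration times the vessel volume, plus the amounts removed in all earlier aliquots.

We will report release as a percentage of the loaded dose at each time, with the spread among replicate dressings.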